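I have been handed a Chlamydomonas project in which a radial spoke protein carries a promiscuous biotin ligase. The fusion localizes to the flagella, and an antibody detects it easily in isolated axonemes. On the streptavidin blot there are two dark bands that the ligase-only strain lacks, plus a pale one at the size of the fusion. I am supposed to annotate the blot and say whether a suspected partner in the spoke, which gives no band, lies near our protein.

My instinct is to sort these bands by distance, but then the fusion ought to be darkest. Signal is roughly the amount near the ligase times a proximity factor times the ability to accept biotin. That last term can be tiny even for the protein carrying the enzyme. Correct localization and two specific bands tell me the construct works, so our bait may simply take up biotin badly.

The same could hold for the partner, and I cannot call it distant yet. I will confirm its presence with an antibody on an adjacent strip. Then comes the experiment that matters most, which is moving the ligase onto the partner.

If that fusion darkens other proteins above background while it and its untagged counterpart stay pale, the partner is probably a poor substrate. If it labels itself well, I should look at tag position and abundance too. Strong, specific labeling of our first bait would support proximity. Since that bait also looks hard to label, I may get a second blank, and I would record that as unresolved.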